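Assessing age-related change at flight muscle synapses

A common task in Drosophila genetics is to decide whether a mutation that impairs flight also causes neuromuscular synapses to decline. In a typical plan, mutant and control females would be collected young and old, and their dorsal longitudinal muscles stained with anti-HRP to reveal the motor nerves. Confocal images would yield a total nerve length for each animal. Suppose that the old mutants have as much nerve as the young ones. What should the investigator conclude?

A verdict of "no decline" would confuse the presence of nerve with the condition of its synapses. Anti-HRP outlines neuronal membrane, including boutons (terminal swellings) with no detectable synaptic proteins. In aging females of several flight-impaired mutants, length is maintained or increases as the proportion of marker-bearing boutons decreases. This probably reflects deteriorating synapses, although poor staining of old mutant tissue remains possible.

Because certain other lines do shorten, each new line needs a pilot with both readouts. Hold mutant and genetic background females at 29°C until days 3 and 21, with four or more per group. Label with anti-HRP and an antibody to presynaptic Synapsin, and image the same fiber under constant settings. Blind to group, trace nerves and select boutons in the anti-HRP channel only. Express the Synapsin-positive boutons as a percentage of all boutons in each fly. Assay flight separately, since markers can fall without a detectable flight defect.

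Equal changes in both genotypes point to normal aging, background or staining. When both readouts fall beyond the control's, length will serve. When only Synapsin does, make markers the primary measure and add postsynaptic dPak.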